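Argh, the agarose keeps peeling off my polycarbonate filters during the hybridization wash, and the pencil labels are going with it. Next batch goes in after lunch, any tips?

The likeliest cause is agarose that is too thick or not properly dried on. Dip the filters in fresh 0.1 to 0.2% low-gelling-point agarose at 35 to 40 °C, drain the excess, and dry them on Parafilm or clean glass at about 37 °C for 20 to 30 minutes. Wet them with 80 to 96% ethanol before lifting, since pulling them off dry can strip the coating, then air-dry.

If it only lets go in the warm wash, check the bath with a thermometer, as low-melt agarose softens when overheated. Keep the wash temperature your probe needs and try 0.1% standard agarose instead. Use plenty of buffer, skip the shaking and handle only the edges.

The labels are probably sitting on the coating, so pencil them onto the bare, dry rim before embedding. For filters already coated, cut identifying notches or give each its own labelled tube.

Over lunch, run two blank pieces through the wash, one with each agarose, and use whichever holds.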